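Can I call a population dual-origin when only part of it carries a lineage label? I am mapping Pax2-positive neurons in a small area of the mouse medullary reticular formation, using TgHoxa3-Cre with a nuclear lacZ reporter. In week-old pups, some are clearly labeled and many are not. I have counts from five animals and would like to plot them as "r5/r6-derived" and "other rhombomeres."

Your positive cells are informative, but the "other rhombomeres" category is unsupported. TgHoxa3-Cre marks r5 and only the rostral part of r6. Even a population born entirely within r6 could therefore split into labeled and unlabeled cells. Counting more pups or adding an r5 control would not expose this, because the missing territory is regional. You need MafB-Cre, which also reaches caudal r6.

1. Mate your lacZ reporter to MafB-Cre, to TgHoxa3-Cre and to Egr2-Cre in parallel. Let the MafB-Cre cross decide the overall r5/r6 contribution.

2. Establish the domains in embryos of equal age, around the time these neurons are specified, such as E11.5. Egr2-Cre gives stripes in r3 and r5, and r6 begins just behind the latter. Record how far past that border the other two extend. Staining level with the otic vesicle is insufficient. Do this in your own stock, since the boundaries have had little independent confirmation and may depend on background and reporter.

3. Within your area, divide the number of neurons containing both beta-galactosidase and Pax2 by the Pax2 total, pup by pup and line by line.

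4. Compare the patterns. A subgroup marked in every cross traces to r5. One marked in both broader crosses but missed by Egr2-Cre traces to rostral r6. One gained only with MafB-Cre probably traces to caudal r6. Only cells missed by a verified MafB-Cre are candidates for "other," and with partial labeling you must still consider mosaic recombination.

5. Test for Cre expression in the maturing neurons. Some neurons express MafB after differentiating, as do microglia, so extra label need not reflect ancestry. Where practical, back up the assignment by using each line to remove a gene the population depends on.

If you must plot the present counts, call the second category "unlabeled," and explain in the legend that it may include caudal r6 descendants.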